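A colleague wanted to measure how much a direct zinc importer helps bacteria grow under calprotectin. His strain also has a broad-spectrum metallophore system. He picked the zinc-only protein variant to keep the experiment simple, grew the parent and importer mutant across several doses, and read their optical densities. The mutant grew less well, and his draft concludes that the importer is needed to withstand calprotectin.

That conclusion requires wild-type protein. His variant leaves manganese and iron available, and they may hamper zinc delivery by the metallophore, creating a dependence on the importer that native calprotectin would not impose. He should repeat the series with wild type at fixed background metals. At each dose, he should calculate 1 − R(mutant)/R(parent), where R is blank-corrected density with protein divided by that without. Evidence for interference is indirect, so he must see whether his defect persists. The variant result should be reported as a separate metal condition.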